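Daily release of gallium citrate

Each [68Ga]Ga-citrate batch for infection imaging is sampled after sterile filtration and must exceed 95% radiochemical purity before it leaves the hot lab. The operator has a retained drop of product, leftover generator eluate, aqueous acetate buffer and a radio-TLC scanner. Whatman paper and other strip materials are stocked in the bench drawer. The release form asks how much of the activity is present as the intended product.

Scan peaks form as species migrate different distances. In acetate on paper, free gallium can run at both Rf 0.2 and 0.95, partly passing for product.

1. Use iTLC-SG with the acetate buffer, because it resolves free gallium (about 0.1) from product (about 0.9).
2. Confirm that eluate gives only a peak near the origin, since results vary between sites.
3. Report the percentage of counts beyond Rf 0.5, correcting for background and decay to avoid bias.
4. Develop another iTLC-SG strip in acid-citrate-dextrose, which moves both soluble forms and leaves colloid at the origin.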